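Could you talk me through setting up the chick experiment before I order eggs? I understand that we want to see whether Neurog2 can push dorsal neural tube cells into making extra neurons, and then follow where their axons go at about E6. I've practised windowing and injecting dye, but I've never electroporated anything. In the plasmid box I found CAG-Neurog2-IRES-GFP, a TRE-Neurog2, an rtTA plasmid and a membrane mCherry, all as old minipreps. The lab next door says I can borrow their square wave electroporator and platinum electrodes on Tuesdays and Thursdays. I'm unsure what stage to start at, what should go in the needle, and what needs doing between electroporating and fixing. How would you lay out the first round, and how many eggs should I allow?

Start at HH12 to 14 with CAG-Neurog2-IRES-GFP. Set eggs at 38°C on Tuesday morning, electroporate on Thursday after about 50 hours, and E6 falls on Monday. Order 60, allowing a dozen for practice and expecting perhaps a third of the rest to be usable.

First, sequence the plasmids and make endotoxin-free maxipreps. Check that mCherry has a ubiquitous promoter, and borrow CAG-GFP for your control group.

- Mix Neurog2 or control plasmid at 1 µg/µl with membrane mCherry at 0.5 µg/µl to trace axons, plus 0.05% Fast Green.
- Remove 3 ml of albumen, window, fill the lumen and wet with saline.
- With electrodes 4 mm apart, give five 50 ms pulses at about 20 V. DNA moves towards the positive electrode, so angle that one dorsally.
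- Add saline with penicillin/streptomycin, tape tightly and incubate humidified without rocking. Drying is a major killer.
- On Friday, check fluorescence, fix a few per group and reseal the rest. Remove dead eggs daily.
- At E6, fix trunks in 4% PFA for two hours for sections or open-book preparations.

Stain Friday's embryos for HuC/D and compare sides, because Neurog2 drives early cell cycle exit and an initial excess may vanish by E6. If few labelled cells remain, use TRE-Neurog2 with rtTA next time, adding doxycycline at E3.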